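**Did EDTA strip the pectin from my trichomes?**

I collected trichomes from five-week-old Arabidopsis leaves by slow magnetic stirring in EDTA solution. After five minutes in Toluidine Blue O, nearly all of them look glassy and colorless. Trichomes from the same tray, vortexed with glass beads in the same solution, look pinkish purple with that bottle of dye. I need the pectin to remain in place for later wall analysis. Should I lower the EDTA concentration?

**Best answer**

Leave the stirred trichomes in the dye for at least an hour before changing your EDTA. Five minutes suits vortexed cells, probably because the beads damage the wall and open a route for dye. That mechanism has not been proved, but gently released cells do stain late, so your darker sample need not contain more pectin.

Wash the cells into phosphate-buffered saline and take 20 µL with a cut tip. Add 20 µL of 0.02% (w/v) aqueous Toluidine Blue O and keep the tube dark for the hour. Rinse briefly if the background is distracting, mount in water, and look for pinkish purple walls. An hour is a workable time and not a known minimum, so compare 5, 30, 60 and 120 minutes to find where both preparations level off.

Put another aliquot in Ruthenium Red. If it reddens, pectin is there. I would suspect extraction only if this and the extended stain were both weak. Neither dye excludes partial loss, so use a chemical assay if your later analysis depends on exact amounts.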